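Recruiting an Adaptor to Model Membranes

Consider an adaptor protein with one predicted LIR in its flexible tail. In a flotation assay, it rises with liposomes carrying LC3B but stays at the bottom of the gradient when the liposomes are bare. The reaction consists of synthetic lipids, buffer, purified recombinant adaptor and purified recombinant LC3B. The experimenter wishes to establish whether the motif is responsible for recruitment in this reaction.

The standard first move is to replace core residues 0 and +3 with alanine and confirm lost LC3B binding. Here that is the right choice.

In cells, such a mutant can remain active by binding other ATG8 proteins, which warrants a parallel deletion of the core and C-terminal flank and testing against all six paralogs. This reaction contains only LC3B, so no relative can compensate.

Purify the double-alanine protein, verify that LC3B binding is lost, and compare its flotation with wild type at equal concentrations. Loss of recruitment implicates the motif.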